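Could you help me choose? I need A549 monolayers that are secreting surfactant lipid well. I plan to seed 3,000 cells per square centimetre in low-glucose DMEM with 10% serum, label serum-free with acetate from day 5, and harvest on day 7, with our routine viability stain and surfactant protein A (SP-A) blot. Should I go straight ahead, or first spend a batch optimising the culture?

Your blot reports something easier to achieve than secretion, and markers of that sort can outlast the function they advertise. To mislead you, though, marker and function must have parted company. That happens in A549 cultures left unpassaged for three weeks or so, when SP-A rebounds while metabolism declines, cells die and lipid output is poor.

Your cultures will be seven days old. At your density and in your medium, that is about when SP-A and secretion per unit protein peak together, so a strong band can be read in the ordinary way. Go straight ahead, label for the planned 48 hours, and divide the medium's lipid counts by cell protein.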